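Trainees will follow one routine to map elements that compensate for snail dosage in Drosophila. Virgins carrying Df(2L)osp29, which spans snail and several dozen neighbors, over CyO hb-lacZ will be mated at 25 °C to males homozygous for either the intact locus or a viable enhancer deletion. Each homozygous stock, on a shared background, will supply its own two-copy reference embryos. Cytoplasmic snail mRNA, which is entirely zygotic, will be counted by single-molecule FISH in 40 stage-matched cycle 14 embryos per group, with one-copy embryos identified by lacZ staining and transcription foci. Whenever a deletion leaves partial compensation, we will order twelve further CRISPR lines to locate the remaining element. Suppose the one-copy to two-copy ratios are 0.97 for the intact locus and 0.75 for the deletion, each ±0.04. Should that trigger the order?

With no compensation you would expect 0.50, so 0.75 is well clear of that and of 0.97. Noise is a poor explanation. Could the deletion simply weaken the gene? Its own homozygous reference accounts for that. Maternal snail transcripts cannot pad the count because there are none, and lacZ plus transcription foci should keep balancer embryos out. I believe the remaining copy yields about 1.5 times as much mRNA.

But what is that copy responding to? It sits in an embryo with half the dose of several dozen other genes, in cytoplasm supplied by a mother who also carries the deficiency and a balancer. A reference copy meets neither condition. Although snail mRNA is zygotic, much of the machinery that transcribes and degrades it is maternal. Less of a repressor or decay factor could raise the count without anything sensing snail dosage. Stage matching limits timing differences, but neither it nor the shared stock background removes this risk.

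Does the intact locus control for it? A ratio of 0.97 fits feedback nicely, and Snail is a repressor, so real compensation is plausible. Yet that cross has the same deficiency and the same mothers. Your numbers could mean that two elements share the compensation, or that the deleted enhancer accounts for all of it and the remainder comes from the deficiency. In the second case, twelve lines would chase a snail dosage element that does not exist, and the routine could trigger the same order for every deletion tested.

I am confident these ratios cannot separate those readings, though I would not predict that the artifact is the true one. Hold the order and repeat both crosses with a small, snail-only null that removes the probed sequence, on the shared background. Order the twelve lines if the intact locus still compensates and the enhancer deletion still falls clearly between it and 0.50.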